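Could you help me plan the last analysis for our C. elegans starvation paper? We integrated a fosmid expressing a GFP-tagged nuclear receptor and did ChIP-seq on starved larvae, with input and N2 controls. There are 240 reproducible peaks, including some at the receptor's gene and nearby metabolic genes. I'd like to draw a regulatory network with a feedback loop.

Hold off on the loop. Find both ends of the fosmid in your assembly and exclude everything called between them. Integrated arrays often carry many copies, whose reads accumulate at the source locus and can produce reproducible peaks despite input and N2 controls. Next, derive the receptor's motif from the surviving peaks. Add sites back individually, only where independent evidence, such as a convincing summit-centered motif that rarely occurs by chance, supports them. Describe the others, including any at the receptor's gene, as unresolved, since some may be real.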